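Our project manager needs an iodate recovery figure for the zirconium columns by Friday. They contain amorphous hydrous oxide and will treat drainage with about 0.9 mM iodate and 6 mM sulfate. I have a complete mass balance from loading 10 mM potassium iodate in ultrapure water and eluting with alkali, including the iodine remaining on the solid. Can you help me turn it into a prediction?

Your drainage contains sulfate, while your test solution had none and was about ten times richer in iodate. That test favors a stubborn residue which mostly disappears with feeds like yours, so carrying it over, proportionally or per gram, understates recovery. Sulfate may block the sites involved, though this is unproven.

Run drainage through a fresh column until effluent iodate steadies at the inlet level. Calculate bound iodate as total input minus total output, including any overshoot. After a short rinse, elute with 0.1 M NaOH until release stops. Report released over bound for several acid-reconditioned cycles, listing the first separately.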